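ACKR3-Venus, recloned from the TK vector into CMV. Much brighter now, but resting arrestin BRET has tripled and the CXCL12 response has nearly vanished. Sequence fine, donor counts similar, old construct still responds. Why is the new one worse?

Most likely you now have too much receptor. ACKR3 recruits arrestin without ligand, so at CMV expression levels it can occupy much of your arrestin donor at rest, leaving little for CXCL12 to recruit. Brighter Venus with unchanged donor counts fits this well.

Two other effects may contribute:

- Crowded Venus produces bystander BRET, raising the baseline without specific binding.
- Much of ACKR3 sits inside the cell, and any extra receptor there adds background while being less accessible to CXCL12.

Lower expression should fix all three. Keep donor DNA constant and try the CMV plasmid at 1, 1/3, 1/10, 1/30, 1/100, 1/300 and 1/1,000 of your current amount, topping up with empty vector. Go well below a 1:1 receptor:arrestin DNA ratio, because the first few dilutions may all still saturate the donor. Include the TK construct and donor-only wells. Measure Venus by direct excitation before adding substrate, then compare vehicle with 100 nM CXCL12 over 30 minutes. Plot resting BRET and ΔBRET against Venus/donor, since fold change is misleading when baselines differ.

If the constructs behave alike at matched fluorescence, expression explains it, and you can use the dilution with the largest reproducible ΔBRET. An unrelated membrane-anchored Venus at similar brightness will estimate the bystander contribution. If you have an ACKR3 inverse agonist, a fall in resting BRET with it would point to constitutive recruitment. If CMV still fails at matched expression, image both for intracellular retention and try a fresh plasmid prep.

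Unless you need CMV for something else, I would go back to TK, because extra brightness only helps if it improves your assay window.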